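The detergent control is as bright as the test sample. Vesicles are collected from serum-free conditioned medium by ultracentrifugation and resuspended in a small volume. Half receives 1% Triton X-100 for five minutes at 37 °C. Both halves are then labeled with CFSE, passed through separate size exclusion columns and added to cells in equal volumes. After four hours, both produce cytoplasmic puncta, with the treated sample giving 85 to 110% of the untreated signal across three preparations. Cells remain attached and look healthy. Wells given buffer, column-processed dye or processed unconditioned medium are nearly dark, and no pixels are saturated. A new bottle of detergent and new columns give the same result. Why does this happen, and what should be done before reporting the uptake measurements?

Brief Triton treatment of a concentrated pellet can leave plenty of particles to label. Vesicles may survive, and protein aggregates, either co-pelleted or formed after lysis, can also take up CFSE, elute with vesicles and be endocytosed. The dark controls exclude free dye and medium components, but cannot tell these explanations apart.

1. Test lysis first, since a small volume may hold too little detergent for the lipid present. Dilute and thoroughly resuspend an aliquot, then compare the current treatment with 30 minutes in 1% Triton with vortexing. Confirm disruption by checking that a luminal marker such as syntenin becomes sensitive to proteinase K. If uptake signal now collapses, adopt the stronger treatment.

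2. Compare both eluates by particle counting, fluorescence and electron microscopy. Surviving bilayers indicate incomplete lysis, while fluorescent particles without them suggest aggregates.

3. If signal survives confirmed lysis, float the preparation up through an iodixanol gradient. Vesicles usually band around 1.08 to 1.15 g/mL, while protein stays lower. Test fractions for vesicle markers and uptake, with and without detergent.

4. For future harvests, concentrate by ultrafiltration and purify before labeling, because pelleting promotes aggregation. Size exclusion alone will not remove vesicle-sized aggregates.

5. If separation remains poor, use a donor-expressed reporter such as palmitoylated tdTomato.

Your result neither establishes nor disproves vesicle uptake. Report it as such once the signal tracks with vesicle markers and is largely lost after lysis. Until then, describe it as cell-associated CFSE-labeled material and show the detergent result rather than subtracting it.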